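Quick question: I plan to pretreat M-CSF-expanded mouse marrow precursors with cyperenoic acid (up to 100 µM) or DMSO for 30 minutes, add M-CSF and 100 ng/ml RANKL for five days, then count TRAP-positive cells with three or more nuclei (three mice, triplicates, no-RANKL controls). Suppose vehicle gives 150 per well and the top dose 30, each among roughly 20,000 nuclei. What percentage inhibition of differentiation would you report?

The arithmetic is a fall from 150 to 30 cells per well, so I need to decide whether that fall fairly represents reduced osteoclast formation.

My first thought is that 100 µM is a high dose, and killing precursors or slowing their growth would reduce the count without any specific effect on differentiation. Fusion depends on cell density, so even a moderate loss could matter. But both conditions finish with roughly 20,000 nuclei, which argues strongly against a loss large enough to explain a fivefold drop. Counting nuclei is the right comparison here, because fusion lowers cell number while preserving nuclear number.

I also wonder about what the three-nucleus threshold captures. A cell must both acquire TRAP and fuse to be counted, so a compound that only blocked fusion would lower the score too. That would still be inhibition of osteoclast formation, and would show up as abundant TRAP-positive mononuclear cells. In the other direction, increased fusion could turn many small osteoclasts into a few giant ones, but those would need about five times as many nuclei each to explain this result. That would be obvious during counting, and nothing here suggests it.

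I would report 80% inhibition, calculated as (150 − 30)/150, assuming the no-RANKL wells are essentially zero as expected. I would calculate it against each mouse's own vehicle wells and describe it as 80% inhibition of RANKL-induced osteoclast differentiation at 100 µM, measured as TRAP-positive cells with three or more nuclei, with no evident reduction in total nuclei. Whether the compound acts at early commitment or at fusion is a separate question for follow-up.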